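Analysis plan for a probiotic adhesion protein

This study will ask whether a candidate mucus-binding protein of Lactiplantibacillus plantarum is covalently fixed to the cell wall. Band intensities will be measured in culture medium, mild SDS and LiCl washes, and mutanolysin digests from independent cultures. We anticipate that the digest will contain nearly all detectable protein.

The primary comparison will be between the wild type and an otherwise identical strain with no sortase, across every fraction. Digest enrichment alone will not count as anchoring. In exponentially growing Enterococcus faecalis OG1RF, predominantly monomeric EbpC shows that enrichment and resists mild washes even after all sortases are deleted. Our organism and protein differ, so we treat this as grounds for a control.

Paired samples, including buffer-only treatments, will share a blot and represent equal cell equivalents, defined as optical density multiplied by culture volume. A preparation will qualify only when a known extractable protein appears in the washes and a cytoplasmic marker shows no lysis. Failed preparations will be corrected and repeated.

The outcome will be the mutant's gain in medium or wash signal relative to the wild type. Residual digest signal will not cancel such a gain. We will report a shift as support for sortase-dependent anchoring. In its absence, we will describe wash-resistant protein as tightly cell-associated and digest-released, and make no covalent claim.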